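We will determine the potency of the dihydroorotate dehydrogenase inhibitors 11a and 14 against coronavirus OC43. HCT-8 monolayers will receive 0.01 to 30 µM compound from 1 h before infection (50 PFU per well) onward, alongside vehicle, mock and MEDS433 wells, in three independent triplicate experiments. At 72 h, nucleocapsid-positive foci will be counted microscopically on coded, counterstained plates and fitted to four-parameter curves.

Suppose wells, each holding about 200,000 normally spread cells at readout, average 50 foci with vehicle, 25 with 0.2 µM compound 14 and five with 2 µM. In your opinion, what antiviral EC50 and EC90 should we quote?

The first thing to consider is what the compound does besides starving the virus of pyrimidines. DHODH inhibition can also slow HCT-8 growth over 72 hours, and a thin or poorly attached monolayer could lose foci during fixation and washing. To explain your counts, though, that would have to remove something like half the scorable monolayer at 0.2 µM and nine tenths at 2 µM. You have about 200,000 normally spread cells in each well at readout, so cell loss cannot account for the reduction. The same observation, with matched vehicle wells, argues against solvent damage.

The medium and plastic also play a part. Serum can supply uridine for salvage, while albumin and well surfaces can bind lipophilic inhibitors. These effects could shift potency between assay formats, but they would weaken inhibition rather than create it. They are reasons to state the medium, serum content and nominal concentrations, with MEDS433 as the benchmark under identical conditions.

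Finally, the stain detects a focus only once enough nucleocapsid has accumulated, so some treated infections may remain too small or faint to count. That still reflects reduced viral replication or spread, which is what you want to measure. Direct interference with staining is unlikely after the compound has been washed away, and microscopic counting on counterstained plates is fairly insensitive to modest changes in background.

I would quote an EC50 of about 0.2 µM and an EC90 of about 2 µM for compound 14, since 25 and five foci are 50% and 90% reductions from 50. The tenfold spacing implies a Hill slope near 1, which is quite ordinary. Use the final fitted values and confidence intervals, and describe them as OC43 focus reduction in HCT-8 cells at 72 hours, with treatment from one hour before infection. Compound 11a will need values from its own curve.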